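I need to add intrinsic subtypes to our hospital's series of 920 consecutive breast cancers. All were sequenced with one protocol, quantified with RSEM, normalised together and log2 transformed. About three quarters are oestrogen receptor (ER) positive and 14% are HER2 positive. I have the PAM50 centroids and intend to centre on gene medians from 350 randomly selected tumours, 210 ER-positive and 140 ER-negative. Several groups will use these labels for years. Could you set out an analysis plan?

Use your proposed analysis as a first pass, then recentre on an equally weighted average of subtype means. Even with 350 ER-matched tumours, expect two draws to disagree on about 5% of calls. The medians move only slightly, but the subtypes overlap, and a slight move is enough for a tumour lying between two centroids. The second pass should bring disagreement down to about 1%.

1. Confirm that the series covers all major subtypes. Its consecutive recruitment, receptor mix and uniform processing make it a good candidate.
2. Subtract your 350-tumour medians from all 920 profiles. Give each tumour the provisional label of the centroid with the highest Spearman correlation.
3. For every gene, calculate the mean of the original log2 values within each provisional subtype. Use all 920 tumours, so that the random subset influences the result only through the labels.
4. Calculate reference(g) = [mean(g,1) + … + mean(g,K)] / K, where g is the gene and K is the number of subtypes included. Do not weight by group size, which would let the commonest subtype dominate. Exclude Normal-like from this average if it is rare or missing in some runs.
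5. Subtract the new reference from the original log2 matrix and classify again. Steps 3 to 5 provide the gain in stability.
6. Run the entire procedure with about ten different starting subsets and calculate the fraction of matching calls for each pair. Mark tumours that still change or whose two best correlations are close.
7. Release the reference vector and processing details with the labels. Later samples can use it if they are quantified and normalised identically. It should not be applied to FPKM values.

Tell the other groups that these labels may differ from conventional calls for around one tumour in ten, and that better repeatability does not prove biological correctness.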